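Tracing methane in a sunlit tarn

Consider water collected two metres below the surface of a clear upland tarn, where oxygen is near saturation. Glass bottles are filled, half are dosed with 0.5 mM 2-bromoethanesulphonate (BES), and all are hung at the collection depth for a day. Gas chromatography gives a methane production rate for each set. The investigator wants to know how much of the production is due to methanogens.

Measure the methanogens directly, assaying mcrA genes and transcripts in untreated bottles at the beginning and end. Subtracting rates is insufficient because BES can itself raise methane production in such water, sometimes many-fold. The difference equals the methanogenesis suppressed minus the production stimulated, so matching rates could conceal active methanogens even when the inhibitor works. If sensitive assays detect nothing, their contribution is probably minor. Transcripts accompanied by a lower BES rate indicate a contribution without quantifying it. Lacking such evidence, state only the net effect of BES.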